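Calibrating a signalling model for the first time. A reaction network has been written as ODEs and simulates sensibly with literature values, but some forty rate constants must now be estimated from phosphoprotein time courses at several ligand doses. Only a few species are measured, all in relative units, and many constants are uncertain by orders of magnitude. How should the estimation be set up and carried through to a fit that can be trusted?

Use maximum likelihood with multistart local optimization, fitting all doses together. PEtab with pyPESTO and AMICI works well in Python, as does Data2Dynamics in MATLAB.

- Estimate log10 parameters, with bounds about three decades either side of literature values. Fix those that are reliably measured.
- Give each observable a scaling factor per blot, plus an offset if there is background. Share it across doses run together, or you lose the dose response.
- Estimate a noise level per observable, using log-normal errors if scatter grows with signal.
- Run 200 or more starts with a trust-region optimizer, sensitivity-based gradients and a stiff solver at a relative tolerance near 1e-8.

Sort and plot the final objective values, looking for several starts on the lowest plateau. If there is none, check gradients and tolerances, then try scatter search.

Trust the fit once the residuals show no pattern over time or dose and it predicts a dose you held out. Compute profile likelihoods too, using a drop of 1.92 in log-likelihood for 95% intervals. Expect many constants to be unidentifiable, which is acceptable if the predictions you need are well constrained.

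Before any of this, fit synthetic data with your actual time points and noise. It exposes setup errors while you still know the answer.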